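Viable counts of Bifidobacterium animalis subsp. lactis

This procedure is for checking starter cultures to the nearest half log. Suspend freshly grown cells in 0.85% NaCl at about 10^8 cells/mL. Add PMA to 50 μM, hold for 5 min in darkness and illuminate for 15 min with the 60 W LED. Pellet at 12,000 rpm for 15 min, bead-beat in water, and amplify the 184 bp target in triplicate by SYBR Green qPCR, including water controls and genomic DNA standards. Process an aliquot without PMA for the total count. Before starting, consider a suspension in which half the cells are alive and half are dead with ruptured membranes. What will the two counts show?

Consider first what a live cell goes through. It leaves its culture for aerated saline, then spends five minutes in darkness and fifteen under a bright lamp. Oxygen and warmth could matter, but they would have to breach its membrane while reactive PMA is still present. This subspecies is notably oxygen tolerant for a bifidobacterium, and twenty minutes in saline is mild for freshly grown cells. Provided the lamp does not heat the tube appreciably, few should admit dye. By the time the cell is spun and broken open, light has inactivated the free PMA, so later damage does not change how it is scored.

A ruptured cell admits PMA within minutes, and illumination then modifies its DNA so that it amplifies poorly. A 184 bp target is short enough for some copies to escape, but 50 μM is a reasonable dose at this density. Even if a tenth of the dead signal survived, the apparent live fraction would only rise from 50% to 55%. Incomplete suppression matters when dead cells greatly outnumber live ones, which is not the case here.

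The dead cell might also lose its DNA to the supernatant, lowering the total count. However, its thick Gram-positive wall usually retains the chromosome after membrane rupture, so it should pellet with the live cells. A substantial loss would require extensive wall lysis or DNA degradation.

You should therefore see about 10^8 genome equivalents per mL without PMA and about 5 × 10^7 with it, subject to an extraction recovery shared by both aliquots. That is a gap of about 0.3 log, or one qPCR cycle. The procedure is suitable as written for half-log checks, although this twofold difference is smaller than your reporting step and the two counts may round to the same value.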